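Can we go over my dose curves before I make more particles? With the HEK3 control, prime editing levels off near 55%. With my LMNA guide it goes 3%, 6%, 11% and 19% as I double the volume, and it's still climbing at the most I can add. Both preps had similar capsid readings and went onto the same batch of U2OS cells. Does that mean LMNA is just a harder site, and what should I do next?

Not necessarily. LMNA editing nearly doubles with each dose, so you're still limited by active editor delivered and haven't found the site's ceiling. Capsid readings count particles whether or not they contain guide.

I'd consider these causes in order:

- The guide may be poorly loaded or expressed. Check that it has the same packaging aptamer, scaffold and 3' motif as HEK3, with no run of four or more Ts. Reclone if needed. Also look for an extra 5' G added for U6, which the usual HEK3 spacer doesn't need. It can reduce loading and cut VLP editing severalfold at some sites. If it's there, compare small preps against the native 20-nucleotide spacer and one with its first base changed to G.
- The design may be inefficient, which brief VLP exposure accentuates. Try several primer binding site and template lengths, plus a nicking guide.
- Mismatch repair or the locus may be limiting. Add nearby silent changes or try another spacer.

Check the plasmid maps today, then transfect each guide with editor plasmid into U2OS at a low and a standard dose, and sequence at 72 hours. If LMNA approaches HEK3 even at the low dose, suspect packaging, which you can check by guide RT-qPCR on leftover particles, with DNase treatment and a no-RT control. If it lags there too, redesign first.

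If construct and loading are sound, concentrate the next prep another fivefold and retitrate. Compare preps below saturation, since HEK3's plateau hides how potent it really is.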